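Can a beetle that ignores being tossed into the air still fly? Some dormant darkling beetles can, and will take off from a wet tile surrounded by water. Tossing probably gives them no motive. An ability is underrated whenever the test leaves out something needed to call it into use.

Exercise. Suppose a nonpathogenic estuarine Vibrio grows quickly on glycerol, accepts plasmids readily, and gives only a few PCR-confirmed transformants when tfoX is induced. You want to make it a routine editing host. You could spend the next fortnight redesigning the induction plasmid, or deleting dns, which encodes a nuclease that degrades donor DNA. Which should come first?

Solution. Poor performance is being judged from one trigger. Working machinery can sit idle for want of another, and then looks defective. Here tfoX induction is the toss: it bypasses chitin sensing, but uptake genes also need the regulator QstR, often controlled by quorum sensing. You might therefore blame DNA destruction when little DNA is being taken up. The beetle needs a different stimulus, whereas this cell needs both inputs together, since qstR alone gives very few transformants.

Redesign the plasmid first, placing qstR after tfoX in the same inducible operon. Compare it with tfoX alone and empty vector, using 300 ng of donor with strain-matched 3 kb arms. Rare transformants make this isolate a good candidate, and a gain above 100-fold is possible, though far from assured. Such a gain would suggest that QstR was limiting. Whether it beats dns deletion is unknown, but trying it costs only a plasmid swap.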